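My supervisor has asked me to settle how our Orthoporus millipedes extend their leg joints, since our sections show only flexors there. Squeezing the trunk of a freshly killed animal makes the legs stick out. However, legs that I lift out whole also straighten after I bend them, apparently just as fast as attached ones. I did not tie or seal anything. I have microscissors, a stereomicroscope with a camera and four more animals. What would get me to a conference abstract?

An abstract written today would probably credit elastic joints, and could name the wrong mechanism. Leaving a leg untied does not ensure that it drains. The millipede coxa narrows so much that it apparently keeps hemolymph in unaided. Your bend then loads that fluid, which drives the leg straight on release.

Kill the remaining animals with ethyl acetate vapor as you need them, so the muscles are slack, and keep them in buffered saline. Ethanol fixation would shorten the muscles. Photograph the coxal opening, and follow individual legs through these stages, filming release from about the same angle.

1. Time extension on the body, with the trunk at rest and then compressed.
2. Free the leg, preserving its coxa, and time a numbered run of bends. Speed here only excludes a need for the trunk. A drift toward longer times may reflect seepage.
3. Take off the coxa and time it again. This is your most informative comparison. If internal pressure is responsible, expect a split-second movement to take several seconds.
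4. Make a single-joint preparation by transecting the segments above and below it halfway along. Keep both ends open. Failure to extend argues against much elasticity, whereas rapid extension argues for it.
5. For any joint that still opens, cut the ventral membrane and spare the dorsal hinge. If opening ceases, you have the membrane-dependent behavior associated with stone centipedes.

If stage 3 slows the leg sharply and stage 4 stops it, write that extension is probably powered mainly by hemolymph pressurized inside the leg during flexion. If the deadline comes first, claim passive extension that needs no trunk pressure, and offer local pressure as the likely cause.

Keep the wording cautious. The explanation has little evidence behind it, and scissors cause damage, so verifying it means measuring torque at different angles under known pressures. Living millipedes may also use trunk pressure or push their leg tips against the ground.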